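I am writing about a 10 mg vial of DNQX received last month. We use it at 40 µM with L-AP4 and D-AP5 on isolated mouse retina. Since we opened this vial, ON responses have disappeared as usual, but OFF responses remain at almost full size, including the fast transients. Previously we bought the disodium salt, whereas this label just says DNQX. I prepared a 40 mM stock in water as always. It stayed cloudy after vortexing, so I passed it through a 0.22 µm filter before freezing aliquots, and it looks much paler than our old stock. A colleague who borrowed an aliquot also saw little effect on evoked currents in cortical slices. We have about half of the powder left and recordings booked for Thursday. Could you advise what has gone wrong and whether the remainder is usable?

You almost certainly have the free acid of DNQX, which, unlike the disodium salt, barely dissolves in water. The cloudiness was undissolved drug, and the filter removed most of it. That explains the pale stock, the surviving OFF responses and your colleague's result. ON responses still disappeared because L-AP4 blocks them independently.

The remaining powder should be fine. Discard the aqueous aliquots, including your colleague's, and make a new stock in dry DMSO. Check the label for a molecular weight of about 252, compared with about 296 for the anhydrous disodium salt. Weigh what remains and add 99 µL of DMSO per milligram for 40 mM, or about 495 µL for 5 mg. Vortex until completely clear, warming gently or sonicating if needed. Do not filter it, and freeze aliquots at −20 °C, protected from light.

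On the day, dilute it 1:1000 into warm, well-stirred solution and check for precipitate. This gives 40 µM DNQX in 0.1% DMSO, so add the same DMSO to your control solution. Bear in mind that 5 mg makes only about 500 mL, or 100 minutes of perfusion at 5 mL/min. For a full day, you may need to recirculate or order more now.

Before Thursday if possible, test it on one retina or your colleague's slices. The fast OFF transients or evoked currents should largely disappear within about ten minutes. If they persist, or the stock will not clear, borrow DNQX disodium salt or use NBQX disodium salt at 10 to 20 µM, both of which dissolve in water.

Finally, mark all recordings made with the filtered stock as lacking a reliable AMPA/kainate block.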